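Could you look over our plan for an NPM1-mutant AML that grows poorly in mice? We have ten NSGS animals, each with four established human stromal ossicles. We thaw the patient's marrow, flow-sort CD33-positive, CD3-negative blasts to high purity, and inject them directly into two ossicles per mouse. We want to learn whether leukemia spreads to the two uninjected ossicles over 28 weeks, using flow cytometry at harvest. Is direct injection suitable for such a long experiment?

Measurements of spread come from seeding a known site and later finding leukemia elsewhere, so your question calls for local injection. The readout depends on mice staying well long enough for slow cells to grow and migrate.

That can go wrong when unsorted leukocytes, treated only briefly with the anti-CD3 antibody OKT3, are placed in an ossicle or bone. Surviving T cells can then cause graft-versus-host disease before the leukemia establishes, which makes intravenous delivery preferable for those preparations. Your sort physically removes the T cells, so go ahead with direct injection.

Record which ossicles receive cells, follow weight and clinical signs, and stain blood about monthly. At 28 weeks, or earlier at humane endpoints, process every ossicle and the mouse marrow separately. Count at least 1% human CD45-positive cells bearing CD33, CD34 or CD14 as engraftment, and confirm the NPM1 mutation in sorted blasts. Negative blood does not exclude an ossicle graft.

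Experience with T-cell control is limited and mixed across laboratories, so check yours by keeping CD3 in the routine panel.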